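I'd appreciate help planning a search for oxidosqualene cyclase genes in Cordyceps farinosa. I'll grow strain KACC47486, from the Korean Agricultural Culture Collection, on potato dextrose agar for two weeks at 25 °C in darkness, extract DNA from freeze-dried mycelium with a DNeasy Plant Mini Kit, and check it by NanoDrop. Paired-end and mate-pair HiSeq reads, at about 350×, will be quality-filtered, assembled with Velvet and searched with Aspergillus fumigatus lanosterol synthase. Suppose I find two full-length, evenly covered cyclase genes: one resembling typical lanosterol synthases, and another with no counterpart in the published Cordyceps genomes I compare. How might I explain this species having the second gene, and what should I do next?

My first question is whether the second gene really belongs to this fungus. A contaminant would usually give contigs at a different depth, along with duplicate copies of many housekeeping genes. Two full-length, evenly covered genes in a 350× assembly make contamination or misassembly unlikely, provided their depth matches the rest of the genome.

I also wonder about the name on the culture, since Isaria-like fungi can be hard to distinguish. To change the explanation substantially, though, the strain would have to be something well outside Cordyceps. That is unlikely for an accessioned culture, and confusion with a close relative would leave the same evolutionary question. The assembly will supply ITS, TEF1 and RPB2 sequences to confirm the identity without further bench work.

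So what would a second cyclase do? One lanosterol synthase is enough for ergosterol production, which makes specialised metabolism the natural candidate. Aspergillus fumigatus has a related enzyme, protostadienol synthase, that starts helvolic acid biosynthesis, and Metarhizium, another hypocrealean insect pathogen, also makes that compound. A patchy distribution could reflect ancestral presence followed by losses, horizontal transfer, or duplication and divergence. Absence from a few genomes cannot distinguish these.

I would therefore treat it as a real accessory triterpene cyclase, most plausibly a protostadienol synthase in a helvolic acid-type cluster. Next I would inspect its neighbours for P450, dehydrogenase and acyltransferase genes, and confirm its absence from the other assemblies with tBLASTn. I would then build a broad fungal cyclase tree. Pairing with the strain's own lanosterol synthase would suggest recent duplication, following the species tree would favour inheritance and loss, and nesting among distant fungi would suggest transfer. Finally, I would express the cDNA in yeast, identify the product by GC-MS, screen culture extracts by LC-MS, and test other C. farinosa isolates for the gene.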